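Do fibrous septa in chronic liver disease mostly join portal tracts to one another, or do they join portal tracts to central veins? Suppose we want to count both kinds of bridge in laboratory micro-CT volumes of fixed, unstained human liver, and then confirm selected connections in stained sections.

Counting bridges requires recognizing their endpoints, which requires X-ray contrast between tissue and whatever fills its spaces. Wax attenuates much more like tissue than air does, so drying might help. Whatever the cause, freeze-dried liver visibly shows portal triads, central veins and sinusoids, and remains stainable, while unoptimized paraffin gives coarse outlines.

Technique matters too, and labs' outcomes diverge. So first check a narrow paraffin core against histology, using long scans, drift correction and phase retrieval. If endpoints are identifiable, keep wax. Otherwise, freeze-dry adjacent fixed tissue, provisionally allowing for a 70% volume loss.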